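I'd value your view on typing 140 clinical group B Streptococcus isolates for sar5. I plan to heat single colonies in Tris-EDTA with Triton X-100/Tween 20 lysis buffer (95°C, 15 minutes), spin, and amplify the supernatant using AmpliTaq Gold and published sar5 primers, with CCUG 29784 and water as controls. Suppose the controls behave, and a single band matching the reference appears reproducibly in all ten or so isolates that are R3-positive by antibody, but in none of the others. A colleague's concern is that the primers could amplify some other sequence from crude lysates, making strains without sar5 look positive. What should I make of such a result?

Your colleague is describing something that can happen, since a crude lysate contains the whole genome, and group B streptococci carry related surface protein genes that could offer partial primer matches. The water control wouldn't reveal that, and the reference strain shows only that the intended target amplifies. However, your roughly 130 antibody-negative isolates provide a much better test of specificity. They were prepared in the same way and contain largely the same genomic background, yet none gives a band. Mispriming on a common sequence should show up among them, often with products of other sizes.

To mislead you, an unrelated sequence would have to give a product of the reference size, occur in every R3-positive isolate and be absent from all the others. A close homologue confined to an R3-positive lineage could conceivably do that, but nothing points to one, and sar5 itself is a much simpler explanation. The hot-start polymerase also reduces mispriming during setup.

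The opposite risk is that heating lyses these thick-walled cells incompletely, so that some negatives are failed reactions. PCR needs little template, though, and the same preparation worked reproducibly for every antibody-positive isolate. An occasional failure could conceal a strain carrying a silent copy of the gene, but it couldn't plausibly generate this agreement.

I would take the result at face value: the ten or so R3-positive isolates carry sar5, the others have no detectable sar5, and gene and antigen agree completely in this collection, at a prevalence of about 7%. Sequencing a couple of amplicons would be an inexpensive confirmation if you want it, but the conclusion needn't wait for that. The association strongly supports sar5 as a marker for R3, although showing that it encodes the antigen rests on expression or knockout evidence.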